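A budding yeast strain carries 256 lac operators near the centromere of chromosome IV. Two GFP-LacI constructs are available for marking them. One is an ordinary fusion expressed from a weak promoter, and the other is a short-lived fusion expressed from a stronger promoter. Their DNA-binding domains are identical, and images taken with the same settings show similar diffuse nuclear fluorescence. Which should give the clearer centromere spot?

Spot brightness follows the occupied fraction of sites, θ, while diffuse fluorescence follows the free concentration, C. Empty sites fill at the rate kon × C × (1 − θ). Filled sites empty through dissociation and, if bound protein can be destroyed, through degradation, at the combined rate (koff + kdeg) × θ.

Setting gain equal to loss gives

θ = C/(C + Kd,app), where Kd,app = (koff + kdeg)/kon.

Matching the backgrounds fixes C but leaves kdeg different. At equal C, and with negligible turnover of the ordinary fusion,

θstable/θshort-lived = (C + Kd,app)/(C + Kd), where Kd = koff/kon in the cell.

This ratio approaches 1 at saturation and 1 + kdeg/koff at low concentration. Because LacI dissociates slowly, the short-lived fusion can give spots around an order of magnitude dimmer.

Choose the stable fusion, and use promoter strength to set the lowest expression near the spot's plateau. The model has only qualitative support, and a degron may also obstruct binding, so obtain the actual ratio by comparing background-subtracted spots at matched nuclear fluorescence.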